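Dear student,

Give palmitate to cells that cannot break down fat in their peroxisomes, and labelling recovers in one family of ether lipids while staying low in another. Add the families together and a striking rescue looks modest. Any readout that lumps unlike responses can bury one of them. I thought of this when reading your proposal.

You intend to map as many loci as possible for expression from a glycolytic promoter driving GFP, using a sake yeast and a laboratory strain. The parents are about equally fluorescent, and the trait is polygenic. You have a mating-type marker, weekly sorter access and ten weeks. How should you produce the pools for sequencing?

Inheritance will do your lumping for you. Linked alleles are your lipid families, and their shared chromosome block is the total. Where they disagree, you may detect neither. The chemist can just keep two columns, but you need recombination to get yours.

Intercrossing without selection can deliver more loci, as well as finer positions, probably because neighbours often disagree. Sporulate the hybrid, then mate the spores at random and sporulate again, twice, keeping populations large. Gather over a million haploids of one mating type and take 100,000 from each size-corrected 5% tail. As labs have had uneven success, run one-meiosis pools too and see whether the gain replicates. Re-sort only if time remains after all three meioses, since that mostly strengthens peaks already exposed.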